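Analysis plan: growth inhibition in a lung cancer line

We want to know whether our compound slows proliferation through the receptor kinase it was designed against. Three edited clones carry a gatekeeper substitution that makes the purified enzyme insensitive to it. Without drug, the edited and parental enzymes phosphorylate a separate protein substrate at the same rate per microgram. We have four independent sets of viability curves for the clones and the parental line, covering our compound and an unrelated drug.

A gatekeeper substitution that weakens a kinase may push cells onto a backup, and a compound that also inhibits that backup can then show no resistance. That would call for testing a backup inhibitor and a backup-sparing target inhibitor. Our mutant phosphorylates its substrate at the full rate, so the standard comparison applies.

We will calculate R = EC50(mutant)/EC50(parental) within each experiment, average the logarithms, and back-transform the mean and its 95% confidence interval. An interval clearly above one for our compound alone will support on-target action.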